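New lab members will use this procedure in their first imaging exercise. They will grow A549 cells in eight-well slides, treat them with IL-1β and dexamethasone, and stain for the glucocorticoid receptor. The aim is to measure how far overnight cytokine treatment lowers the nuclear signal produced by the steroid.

IL-1β clearly lowers this signal only when it is present both before and during steroid treatment.

1. Pretreat with 5 ng/mL IL-1β for 16 hours, because simultaneous addition alone is insufficient.
2. Challenge for one hour with 10 nM dexamethasone **plus 5 ng/mL IL-1β**. Steroid alone would make working cytokine look inactive.
3. Give steroid-only, vehicle and cytokine-only controls identical medium changes, so that handling cannot explain differences.
4. Report nuclear intensity as a percentage of steroid-only. Expect about 70, and use that benchmark only for slides that had IL-1β throughout.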